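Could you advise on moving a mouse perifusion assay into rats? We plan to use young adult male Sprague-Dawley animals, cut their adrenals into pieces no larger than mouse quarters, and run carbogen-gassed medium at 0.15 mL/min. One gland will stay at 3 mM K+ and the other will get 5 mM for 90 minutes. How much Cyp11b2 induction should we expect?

Most people would ask about oxygen reaching the middle of a bigger gland, but your pieces are mouse-sized, so that adds no new difficulty.

What I'd question is borrowing a stimulus without matching the donors in which it works. Animals that respond alike while intact can yield tissues that behave quite differently in a chamber.

In C57BL/6 mice, the dividing line is sex. Your potassium step about doubles the transcript in female fragments and leaves male fragments apparently unchanged, by an unknown mechanism. Female rat adrenal cells are also more sensitive to potassium, so I suspect your males will give little or no rise, and you might decide that the assay doesn't transfer to rats. That is only a suspicion, and I can't give you a number.

Start with about six females, and run males alongside if you need them later. Give all of them a diet below 0.02% potassium overnight, which follows the mouse method although it may prove unnecessary. Calculate ΔΔCt for each sex separately, taking a one-cycle shift as the mouse benchmark, and use males afterward only if they show clear induction themselves.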